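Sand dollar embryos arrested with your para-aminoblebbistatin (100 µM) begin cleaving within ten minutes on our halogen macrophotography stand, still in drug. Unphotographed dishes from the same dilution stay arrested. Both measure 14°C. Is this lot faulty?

The lot is active, since your unphotographed dishes stay arrested. Most likely the lamp is inactivating the inhibitor. Although para-aminoblebbistatin is described as photostable, a few minutes of intense white light can release arrested sea urchin embryos without washout, and your sand dollars fit that pattern. Cleavage follows quickly, probably because myosin and actin are already gathered at the equator.

Start with fresh drug solution and embryos, and keep them under foil. Focus briefly in dim light, and block the light between exposures. An orange or red long-pass filter (cutting off below about 550 nm) between the lamps and the dish may help, but test it, because the responsible wavelengths are uncertain.

To confirm the cause, split one dilution among three dishes on the stand: one unfiltered, one filtered and one under foil. Include a DMSO control for normal cleavage timing, and watch through a full division.

- If only the unfiltered drug dish cleaves, light is responsible, and the filter should be all you need.
- If both lit dishes cleave, the filtered light may still be releasing the block, so dim it and shorten the exposure. Also check for radiant heating at the bottom, which a reading in the surrounding water can miss. Use a fine probe beside the embryos, and add heat-absorbing glass or try red LEDs.
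- If all three cleave, look at handling, especially any transfer or added seawater that dilutes the drug. Also check an off-stand dish at the same age with brief, dim looks, since partly inhibited embryos can form furrows that later regress.

You can test the solution itself by illuminating some without embryos for 20 minutes, bringing it to 14°C, and adding fresh zygotes in the dark. If it no longer blocks cleavage while an unlit portion does, the lamp has inactivated the drug, which doesn't imply a bad lot. I'd only have the stock checked by LC-MS and compare a separate vial if you see signs of ordinary blebbistatin, such as crystals at 100 µM or obvious green fluorescence under blue light.

If you need true-color photographs in the meantime, use a separate dark-kept dish for each time point and shoot immediately, or fix the embryos first under dim light.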